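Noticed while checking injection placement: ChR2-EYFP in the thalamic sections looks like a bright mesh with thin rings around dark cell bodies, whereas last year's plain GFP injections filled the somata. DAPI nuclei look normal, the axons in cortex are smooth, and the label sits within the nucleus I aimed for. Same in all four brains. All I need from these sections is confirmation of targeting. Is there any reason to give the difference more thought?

No, that's how ChR2-EYFP should look. The fluorophore is fused to a membrane protein, so it outlines cell bodies and lights up the surrounding dendrites and axons as a mesh. Plain GFP is soluble and fills the cytoplasm.

With normal nuclei, smooth axons and label inside the intended nucleus in all four brains, you can record the targeting as confirmed. Save a low-magnification image with DAPI for each animal, and use the ringed somata to mark the injection's extent, since labelled processes spread further.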